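A neurobiologist naturally assumes that beads sold for isolating astrocytes will deliver astrocytes. From young mouse forebrain, however, ACSA-2 beads also pull out many cells of the myelin-forming lineage, probably because some bear the same antigen. Their transcripts are then taken for astrocyte transcripts.

A mouse geneticist similarly trusts Ucp1-CreERT2 to delete genes only in brown fat. Yet it also acts in a few cells of the choroid plexus, a small brain structure that routine checks skip. Both tools reach further than their reputations suggest.

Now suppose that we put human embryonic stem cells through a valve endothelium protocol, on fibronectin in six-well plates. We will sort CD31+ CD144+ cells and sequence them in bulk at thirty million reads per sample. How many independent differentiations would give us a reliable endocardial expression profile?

Like the beads and the mouse line, our gate is being trusted to define a cell type, and whatever shares its markers will be counted in. In induced pluripotent cultures, the extra population is vascular endothelium. Suspect it here too: replicates would merely sharpen an average with inflated vascular genes and diluted endocardial ones.

So pilot a finer sort before choosing a number. Among live CD144+ cells, collect the LEPR+ CLDN5− fraction as endocardial, valve included, and set aside CLDN5+ cells as vascular. Don't select on NPR3, which valve endothelium lacks. By qPCR, ADGRG6 should favour the first fraction and PDGFB the second. If so, calculate your replicates from the variation between batches sorted this way.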